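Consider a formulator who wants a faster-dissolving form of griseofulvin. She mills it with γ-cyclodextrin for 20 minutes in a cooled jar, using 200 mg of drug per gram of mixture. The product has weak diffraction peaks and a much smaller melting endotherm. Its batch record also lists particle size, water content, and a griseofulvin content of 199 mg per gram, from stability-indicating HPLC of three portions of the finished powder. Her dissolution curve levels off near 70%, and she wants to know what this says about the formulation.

A plateau can be interpreted only when the amount of drug put into the vessel is known. With fragile or low-melting compounds, milling may leave far less than the recipe implies, since jar cooling does not prevent brief heating where the balls strike. A powder that releases everything it contains then appears to stop short, and neither diffraction nor calorimetry reveals why.

Here the record settles the matter. Dividing 199 by 200 gives a recovery of 99.5%, which is complete within ordinary analytical error. This is unsurprising for a robust, high-melting compound. The formulator is right to use the nominal loading, weighing 125 mg of powder for a 25 mg dose.

The curve therefore has its ordinary meaning: about three tenths of the dose is out of solution under these conditions. She should compare the plateau concentration with the drug's solubility in the same medium at the same cyclodextrin concentration. Running an unmilled blend at an equal dose will then show how much benefit comes from milling.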